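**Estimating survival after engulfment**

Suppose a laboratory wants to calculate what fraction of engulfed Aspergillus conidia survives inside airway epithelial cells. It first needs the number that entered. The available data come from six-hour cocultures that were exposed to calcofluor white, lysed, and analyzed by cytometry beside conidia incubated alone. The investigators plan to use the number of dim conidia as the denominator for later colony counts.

Epithelial cells can leave conidia weakly stained without engulfing them. Cell-free controls miss this, so the denominator may be inflated severalfold, distorting any survival estimate.

Measure entry by position. Prelabel conidia, fix the cocultures, mark membranes with fluorescent wheat germ agglutinin, and collect full-depth confocal z-stacks. Count only wholly enclosed conidia as internal, then multiply total cell-associated conidia by internal / (internal + surface-bound). Remember that external conidia also form colonies.

Evidence for the staining error comes from one cell line, so check whether visibly external conidia stain brightly in yours.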